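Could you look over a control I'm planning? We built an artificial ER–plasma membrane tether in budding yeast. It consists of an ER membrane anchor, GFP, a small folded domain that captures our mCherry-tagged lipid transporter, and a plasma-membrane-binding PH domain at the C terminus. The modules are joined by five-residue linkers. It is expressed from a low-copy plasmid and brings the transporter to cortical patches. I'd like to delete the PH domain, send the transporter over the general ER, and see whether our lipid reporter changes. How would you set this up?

Your deletion is a sensible design, and I would make it as proposed.

I would hesitate if removing the anchor left a long disordered linker hanging from the ER. That is the difficulty with Ist2, which can mislocalize and appear to aggregate without its plasma-membrane-binding end, and which recovers when given a substitute anchor. Relocating its partner calls for something else, such as grafting the short binding region onto another ER protein, an idea that remains untested. Your modules are joined by just five residues, so the deletion leaves a compact protein with no long tail to set loose.

1. Place a stop codon after the capture domain, keeping the whole fold. Leave the promoter, tag and plasmid unchanged so that the PH domain is the only difference.

2. Prepare a version that also has a disabled capture site. This tells you how much transporter sits near the ER without being recruited.

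3. Transform both, along with the complete tether and an empty vector, into the same background. Take several independent transformants of each.

4. Image them with an ER marker at identical settings. Look for the shortened protein in a nuclear ring as well as the peripheral ER. Cortical signal alone does not imply continued tethering, because much of the yeast ER normally lies there. Labs have had mixed results with anchor deletions, so use these images to confirm that yours is evenly distributed and reasonably bright.

5. Measure mCherry at the nuclear ring relative to the cytosol, and compare it with the disabled capture site. This establishes that the transporter followed.

6. Score the lipid reporter in all four strains under the same growth conditions.

If localization and recruitment look as expected, you can read a reporter difference between the complete and shortened tethers as an effect of removing the plasma membrane attachment.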